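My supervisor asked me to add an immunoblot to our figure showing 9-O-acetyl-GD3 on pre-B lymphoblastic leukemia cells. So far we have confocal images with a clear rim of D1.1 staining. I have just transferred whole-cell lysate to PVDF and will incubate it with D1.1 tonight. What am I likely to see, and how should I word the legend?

Label the signal "D1.1 reactivity" and plan for multiple protein bands. A lipid target suggests an empty blot, but this antibody also binds glycoproteins, and protein-bound 9-O-acetyl sialic acids can outlast SDS-PAGE and transfer. Look near 100 kDa, where the band is attributed to sialylated nucleolin, and near 75 kDa. Those positions derive mainly from one cell line, so check the assignment by probing a nucleolin immunoprecipitate with D1.1.

Your confocal rim may likewise include protein. Before naming the ganglioside in the legend, demonstrate it by thin-layer immuno-overlay of extracted lipids, avoiding base treatment.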